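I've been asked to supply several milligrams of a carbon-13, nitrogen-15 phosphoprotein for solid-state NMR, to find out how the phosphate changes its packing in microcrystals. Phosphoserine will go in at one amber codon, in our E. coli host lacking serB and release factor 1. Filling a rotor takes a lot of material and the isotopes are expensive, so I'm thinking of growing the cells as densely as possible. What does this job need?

I need phosphorylated milligrams, and yield won't count those. In a host of this kind, high-density labelling gives plenty of full-length reporter protein, at worst about 90% without phosphate. I could fill the rotor with the wrong molecule. Low-density, warm growth largely restores phosphorylation, to roughly 80–90% or better. So I'll use complete labelled medium at 37°C, induce at an OD600 near 0.8 and harvest about 4 hours later. Since this protein is new, I'll rehearse unlabelled, expect nearly all of it to shift on a Phos-tag gel, and then commit the isotopes.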